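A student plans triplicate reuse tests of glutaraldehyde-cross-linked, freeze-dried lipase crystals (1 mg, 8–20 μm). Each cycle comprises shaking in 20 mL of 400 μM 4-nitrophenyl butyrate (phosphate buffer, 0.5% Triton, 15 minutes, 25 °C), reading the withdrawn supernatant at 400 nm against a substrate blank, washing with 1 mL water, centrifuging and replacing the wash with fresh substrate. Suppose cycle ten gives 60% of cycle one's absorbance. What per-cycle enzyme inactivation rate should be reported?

There are nine intervals between the first and tenth cycles, so 60% corresponds to retaining about 94.5% of the signal each time. Calling that 5.5% inactivation assumes that all the crystals stay in the vessel and that absorbance tracks their activity.

Consider the recovery first. With 1 mg of catalyst, losing only about 40–55 µg per cycle would explain the entire decline. Crystals of 8–20 µm settle at very roughly 0.5–3 mm per minute, so many will still be suspended if the 20 mL is withdrawn soon after shaking, and centrifuging the later wash cannot recover those. Even with both liquids spun, fines from abrasion and crystals stuck to tips and walls could easily remove that much from a barely visible pellet. By comparison, cross-linked lipase should lose little activity in a total of 150 minutes of reaction at 25 °C in mild buffer and nonionic detergent. Physical loss is the likelier main cause.

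The assay may also saturate. Each cycle contains 8 µmol of substrate, which an activity of only about 0.5 µmol per minute would consume in 15 minutes, and a milligram of lipase crystals could well exceed that. Complete hydrolysis would give an absorbance of roughly 4–7 in a 1 cm cell, depending on pH. Early cycles could therefore sit at a substrate or instrument ceiling and hide a larger decline.

I wouldn't report an inactivation rate from these data. Have the student report 60% of the initial signal at cycle ten, stating that this includes catalyst loss. To measure inactivation, use initial rates at low conversion and divide by the catalyst actually remaining, determined for example by amino acid analysis of parallel tubes stopped at different cycles. Crystals shaken for the same total time without transfers would provide a useful comparison.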